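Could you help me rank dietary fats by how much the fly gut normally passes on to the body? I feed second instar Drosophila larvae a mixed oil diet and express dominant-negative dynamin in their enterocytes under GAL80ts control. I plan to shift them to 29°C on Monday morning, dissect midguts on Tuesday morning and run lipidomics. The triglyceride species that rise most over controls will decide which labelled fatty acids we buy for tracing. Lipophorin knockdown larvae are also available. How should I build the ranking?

Move the harvest to Monday, about 6 hours after the shift. Your ranking depends on retained lipid, and dynamin inhibition retains it only briefly. Droplets increase within 3 hours and fill most of the posterior midgut by 6, but are strongly reduced by 24. Export fails early, and uptake may fail later, although that explanation is untested. Tuesday's samples could show unchanged or lowered triglyceride and send you after the wrong fatty acids.

1. Stain guts with Nile red at 0, 3, 6, 9, 12 and 24 hours on your oil diet, alongside identically shifted driver-only controls. The timings above rest on qualitative imaging, and diet may move them.
2. Pick the earliest time at which loading resembles your lipophorin knockdown. If you cannot run the pilot, use 6 hours.
3. Rear larvae at 18°C almost to harvest stage, then transfer them to food prewarmed to 29°C. Stagger transfers so every pool has equal induction at dissection.
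4. Measure total triglyceride in spare guts to scale the internal standard. Expect an increase, but do not estimate its size from images.
5. Stain siblings at harvest. If you have antibodies, confirm that lipid transfer particle accumulates at enterocyte boundaries while lipophorin distribution stays unchanged. If droplets are sparse, look earlier before inducing for longer.
6. Normalise each species to polar lipid, subtract the matched control mean, and rank the differences across replicate pools.
7. Compare both totals and species proportions with the lipophorin knockdown. Its retention is sustained, so totals alone would partly reflect the longer block.

Buy tracers first for the fatty acids prominent in species that accumulate under both blocks. Treat these as candidates for export, since stored lipid also reflects uptake, synthesis and consumption.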